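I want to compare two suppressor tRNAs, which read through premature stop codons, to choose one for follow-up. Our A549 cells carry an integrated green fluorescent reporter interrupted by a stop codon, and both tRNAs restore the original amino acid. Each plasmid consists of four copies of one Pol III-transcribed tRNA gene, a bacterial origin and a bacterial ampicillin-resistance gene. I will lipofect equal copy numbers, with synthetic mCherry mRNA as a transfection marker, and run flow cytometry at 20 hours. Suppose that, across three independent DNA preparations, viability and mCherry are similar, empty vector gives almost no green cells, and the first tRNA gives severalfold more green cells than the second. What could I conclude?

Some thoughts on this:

A green cell requires a plasmid to reach the nucleus, its tRNA to be transcribed, processed and charged, and the reporter's stop codon to be read through. The mCherry mRNA only has to reach the cytoplasm, so it reports lipofection without proving nuclear delivery. Could that hide a severalfold difference? The plasmids share a backbone, are nearly the same size and are supplied in equal numbers to the same cells. I see no convincing reason for one to enter nuclei much more readily.

Endotoxin, nicked DNA or a concentration error could accompany any one preparation and depress its performance. It is unlikely that these would favour the same construct across three independent preparations. Similar viability and mCherry also argue against one tRNA killing the cells that express it or broadly shutting down translation. Neither plasmid carries a mammalian protein expression cassette that might compete with the reporter.

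At the ribosome, inserting different amino acids could change the brightness of the finished protein, but both tRNAs restore the original residue, so the products are identical. The integrated reporter is common to both groups, and the nearly dark empty-vector control excludes appreciable spontaneous readthrough or transfection-induced autofluorescence. Any stabilisation of the reporter message by readthrough would be part of the benefit being sought.

At the cytometer, counting cells above a gate can magnify a smaller difference in fluorescence per cell. Severalfold more green cells therefore need not mean severalfold more readthrough per ribosome. With comparable delivery and the same gate, though, the ranking should hold. Whether the advantage comes from expression, charging or decoding does not alter which construct works better here.

I would conclude, with good confidence, that the first tRNA is the more effective suppressor of this reporter's stop codon in A549 cells under these conditions. The comparison is sound for choosing between them, so go ahead as planned and take the first into follow-up.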